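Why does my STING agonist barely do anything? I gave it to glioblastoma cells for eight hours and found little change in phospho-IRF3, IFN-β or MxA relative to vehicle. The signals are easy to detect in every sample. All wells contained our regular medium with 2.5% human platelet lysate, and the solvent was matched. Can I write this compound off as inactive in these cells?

Calling it inactive could mistake an already stimulated control for a failed drug. Even 2.5% platelet lysate can activate interferon signalling, and matching the vehicle cannot reveal that.

Passage some cells two or three times in 10% fetal bovine serum (FBS), keeping others in lysate. Measure untreated phospho-STAT1, IFN-β and MxA at equal density, expressing both cultures relative to FBS. This check matters because the evidence comes from just one line. When the FBS baseline stays low and added interferon clearly raises MxA, retest your agonist in FBS.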